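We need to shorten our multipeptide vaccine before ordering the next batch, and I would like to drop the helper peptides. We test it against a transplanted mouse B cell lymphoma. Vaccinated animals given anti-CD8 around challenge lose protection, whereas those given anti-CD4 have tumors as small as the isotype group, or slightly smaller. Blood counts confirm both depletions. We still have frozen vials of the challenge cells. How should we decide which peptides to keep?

The usual approach is to discard components aimed at a subset whose depletion changes nothing. Its flaw is assuming that the antibody touches only host cells. Tumors can express markers from other lineages, so anti-CD4 could be restraining your lymphoma while removing protective cells. Neither isotypes nor blood counts exclude this. How often it happens is unclear, so check your line before ordering.

1. Stain the challenge stock with both depleting clones, including viability dye, Fc block, isotypes and splenocytes as a positive control. Repeat on tumors from untreated mice, gating out host lymphocytes, since expression can change in vivo. This step determines whether your existing result is interpretable.

2. Compare antibody with isotype in unvaccinated mice. Slower growth reveals an effect independent of vaccination. If it persists in hosts lacking T cells, direct action is likelier than regulatory T cell removal.

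3. If the lymphoma is positive, knock out the target and confirm that growth and vaccine protection remain while the direct antibody effect disappears. Alternatively, transfer negatively selected T cells from vaccinated or control donors into naive mice before challenge, with and without the CD4 subset. Deficient hosts are another option, although priming also changes. Validate whichever you choose. Earlier dosing is unreliable because antibody lingers.

4. If it is negative, cross vaccine or control with depletion or isotype, adjusting doses to measured depletion.

5. Within each antibody condition, subtract mean log burden in vaccinated mice from that in controls. The subset's contribution is this protection under isotype minus protection under depletion. Depleted controls must grow tumors well above the detection limit. The subtraction cannot reliably correct for direct killing.

Until direct action is excluded, call the CD4 role undetermined and keep the helper peptides. Even if CD4 cells prove dispensable at challenge, they may help priming, so compare the shortened and complete vaccines before switching.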